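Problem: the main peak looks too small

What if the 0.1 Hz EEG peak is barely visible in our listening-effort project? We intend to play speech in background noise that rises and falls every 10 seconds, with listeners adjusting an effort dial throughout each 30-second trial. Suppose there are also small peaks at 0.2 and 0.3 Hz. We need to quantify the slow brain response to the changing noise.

Most people would first add the three peaks together, but that could inflate the estimate. With tones, continuous rating can add harmonics even when there is no reliable slow response. Speech in noise may or may not behave alike, so replay identical audio without the dial, collecting 15 trials per condition.

Next, take out transients in both sets. Form S by applying a 0.5-second moving mean to trial T. Form M by giving S a 2-second median filter, then Gaussian smoothing with a full width at half maximum of 1 second. Retain T − S + M.

Average the trials' log power around Cz, and measure how far 0.1 Hz stands above the mean of 0.067 and 0.133 Hz. Test that difference against zero across listeners. Then compare conditions, filtered and unfiltered:

- Give dial-dependent harmonics their own report.
- For harmonics that survive without the dial, start by estimating them in those runs.
- When filtering erases harmonics, quantify the transients separately.
- When the dial alters the fundamental, score dial-free runs.
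- When the filtered fundamental does not beat chance, report that the noise produced no reliable slow response.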